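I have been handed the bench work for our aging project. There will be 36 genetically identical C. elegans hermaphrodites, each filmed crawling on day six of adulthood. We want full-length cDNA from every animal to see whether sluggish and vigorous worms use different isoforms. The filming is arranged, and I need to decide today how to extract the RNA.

I should bead-mill each worm intact and then use RNeasy, with no proteinase K and detergent incubation first. Softening the cuticle is tempting, but it can break up RNA without changing how much I recover. Worse, uneven damage would produce uneven 3′ bias, which I might mistake for biology.

My starting recipe will be a washed worm, a clean RNase-free 5 mm steel bead, and 350 µL RLT with 1% beta-mercaptoethanol. Once I have confirmed the transfer, it goes straight onto the TissueLyser at room temperature for 2 minutes per rack orientation at 25 Hz. I will clear it for 3 minutes at full speed, mix the supernatant 1:1 with 70% ethanol, purify, and elute minimally.

I cannot reliably grade one worm's RNA, and good pools do not prove good individuals. I will warn the facility, then tune the recipe on triplicate 30-worm pools of this age, checking fluorometric yield and requiring an RNA Quality Number of 8 or better. The real run gets a companion pool, plus cDNA sizing and coverage checks for each animal.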